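In some cultured fly cells, the clock proteins PER and TIM linger outside the nucleus for hours. The wait resembles a biological timer, but probably owes something to the cells' meagre supply of a nuclear import factor.

Whole flies can mislead too. An inbred parent stock may lose many embryos very early, so a mutation that really harms embryos seems to make little difference to hatching. In each case, an unexamined deficiency of the stock distorts the conclusion.

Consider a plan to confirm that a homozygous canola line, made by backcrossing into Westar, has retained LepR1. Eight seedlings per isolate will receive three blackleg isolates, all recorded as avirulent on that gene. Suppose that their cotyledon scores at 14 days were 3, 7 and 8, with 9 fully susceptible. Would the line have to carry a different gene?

Westar corresponds to the cultured cells and the inbred flies: it is trusted to support a process normally. If it cannot, a real gene effect will be obscured, and the breeder may reject a correct line or relabel two isolates as virulent.

Neither step would be justified. A Westar-derived background can weaken LepR1 against some avirulent isolates while leaving others restricted, for reasons still unknown. Retest all three on a validated Topas LepR1 line and on plain Topas. Scores near 3–4 on the carrier, with the parent above 8, would confirm avirulence. The new line's high scores could then reflect weakly expressed LepR1, so keep it until its identity is checked genetically.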